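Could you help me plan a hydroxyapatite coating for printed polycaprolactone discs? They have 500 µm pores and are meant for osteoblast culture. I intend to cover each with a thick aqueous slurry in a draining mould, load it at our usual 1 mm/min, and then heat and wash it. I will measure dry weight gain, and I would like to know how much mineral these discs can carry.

Check pressing speed before treating any weight gain as the discs' capacity. In polylactic acid with 400 µm pores, concentrated calcium carbonate slurry leaves little coating at 1–5 mm/min, even at full force. Uptake improves up to roughly 100 mm/min and then flattens. Your polymer, mineral and pores differ, so find your own plateau.

1. Crush a spare disc to locate yield, and pick a lower peak force so that the samples keep their shape.
2. Rehearse a fast stroke on another spare. If the force overshoots, first try reducing the stop trigger.
3. Weigh the dry discs, and take a few straight to that peak at each of 5, 100 and 200 mm/min.
4. Leave the packed powder around them and heat them identically, just above your polymer's own melting peak. Wash and dry them alike.
5. Calculate (final mass − starting mass)/final mass, and cut discs open to inspect their centres.

Poor coating at all three speeds would make heating the first adjustment to try. Make your culture discs at a speed beyond which they gain no more weight.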